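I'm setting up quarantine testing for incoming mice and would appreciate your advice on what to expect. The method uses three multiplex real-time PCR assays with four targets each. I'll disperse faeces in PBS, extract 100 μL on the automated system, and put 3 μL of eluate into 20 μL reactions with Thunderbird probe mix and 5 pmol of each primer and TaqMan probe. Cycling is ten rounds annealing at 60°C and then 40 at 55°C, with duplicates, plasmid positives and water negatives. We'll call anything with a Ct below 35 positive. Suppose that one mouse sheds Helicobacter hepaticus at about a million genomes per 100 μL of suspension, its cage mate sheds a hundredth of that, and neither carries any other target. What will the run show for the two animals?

Start with how much template reaches each well. Assuming elution in 50–100 μL, your 3 μL carries 3–6% of the recovered DNA. That is roughly 30,000–60,000 genomes for the heavy shedder and 300–600 for its cage mate, before extraction losses. Even at 30% recovery, the weaker sample supplies about a hundred copies or more, so chance dropout between duplicates is very unlikely.

Your primers and probes are at 250 nM each, an ordinary working concentration. With only one target organism present, there is no abundant competing amplicon to use up reagents. Faecal inhibitors could delay amplification, but automated purification and a modest eluate volume usually keep that effect small.

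An efficient assay detects a single copy at roughly 37–39 total cycles. That puts your samples at about 22–25 and 29–32 total cycles. If the instrument counts only the 40 cycles at 55°C, the reported values will be about ten lower, roughly 12–15 and 19–22. Both animals clear the cutoff under either convention, and their hundredfold difference should separate them by about 6.6 cycles.

Both mice will therefore be positive for H. hepaticus in both duplicates, with the cage mate crossing threshold about seven cycles later. Targets for unrelated organisms and the water controls should stay negative, and the plasmid controls should amplify.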